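If you study peptide fibrils, you expect β-sheets to announce themselves with an X-ray peak at 4.8 Å, and when it vanishes you assume they have too. But certain fibrils keep their sheets and give a peak near 6 Å instead, possibly through a different packing. You need another method, such as infrared, to tell.

Notice what is general here. We learn a signal from one version of a thing, and then mistake other versions for its absence.

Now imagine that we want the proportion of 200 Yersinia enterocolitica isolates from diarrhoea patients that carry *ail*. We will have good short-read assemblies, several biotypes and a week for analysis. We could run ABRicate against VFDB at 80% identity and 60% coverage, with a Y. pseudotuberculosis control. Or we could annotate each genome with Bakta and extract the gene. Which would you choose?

The first route stakes everything on closeness to a stored sequence. That match is our 4.8 Å peak, and the control is the conventional fibril that obligingly shows it. Our patients' isolates may hold a version that gives no signal, and we would then tell clinicians that the marker is rare when it might be common.

In fact, that screen can miss *ail* in all the Y. enterocolitica genomes that have it, even as it picks up other virulence genes and passes the Y. pseudotuberculosis control. A divergent reference is the probable explanation. So take the second route, because annotation does recover the gene. Align your candidates to Y. enterocolitica *ail*, since relatives such as OmpX can receive similar labels. And before you report a single negative, put a known biotype 2/3 or 4 carrier through exactly the same steps. It should come out positive.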